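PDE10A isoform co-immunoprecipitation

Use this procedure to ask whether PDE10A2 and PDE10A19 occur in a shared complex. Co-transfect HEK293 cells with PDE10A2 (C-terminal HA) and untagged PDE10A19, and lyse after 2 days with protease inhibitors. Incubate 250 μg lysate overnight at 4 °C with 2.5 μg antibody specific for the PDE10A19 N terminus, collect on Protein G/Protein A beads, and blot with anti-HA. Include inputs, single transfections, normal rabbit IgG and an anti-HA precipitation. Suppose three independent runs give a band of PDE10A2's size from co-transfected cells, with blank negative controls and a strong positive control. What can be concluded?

These isoforms differ at their N termini but share the rest of their sequence, so the result depends on the precipitating antibody being unable to capture PDE10A2 by itself. Even modest cross-reactivity with an overexpressed protein could give an HA band of exactly the expected size.

The PDE10A2-only transfection tests this directly. That lysate contains the tagged protein, as its input confirms, and meets the same antibody and beads, yet yields no band. Cross-reactivity therefore does not explain the signal. The blank PDE10A19-only sample shows that anti-HA is not detecting the untagged isoform or the precipitating antibody, whose heavy chain would in any case run near 50 kDa, well below PDE10A2 at roughly 90 kDa. The blank rabbit IgG sample argues against nonspecific sticking to antibody or beads, and the anti-HA precipitation confirms that the tagged protein can be recovered and detected.

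Recovery of PDE10A2 thus requires both PDE10A19 and the antibody against it, in three independent runs. This also makes structural sense, because PDE10A forms dimers through its regulatory GAF region, which both isoforms retain.

The conclusion is that PDE10A2 and PDE10A19 occur in a shared complex when co-expressed in HEK293 cells. A heterodimer is the most natural explanation, although co-precipitation itself does not establish direct contact or stoichiometry.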